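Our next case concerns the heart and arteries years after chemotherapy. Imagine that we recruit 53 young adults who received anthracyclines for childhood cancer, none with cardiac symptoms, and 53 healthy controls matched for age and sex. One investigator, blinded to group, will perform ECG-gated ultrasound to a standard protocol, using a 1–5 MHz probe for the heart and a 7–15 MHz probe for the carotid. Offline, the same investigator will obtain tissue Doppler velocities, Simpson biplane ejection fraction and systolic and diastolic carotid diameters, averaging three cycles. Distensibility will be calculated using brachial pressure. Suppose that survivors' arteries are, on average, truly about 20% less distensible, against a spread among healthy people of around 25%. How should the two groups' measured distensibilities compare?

My first thought is that distensibility rests on a small difference between two diameters, roughly 0.6 mm in a 6 mm young carotid, so boundary placement could matter. With one blinded reader, though, there is no variation between observers, and a consistent placement habit largely cancels between systole and diastole and between groups. That leaves random error, which averaging three cycles reduces.

How much could I tolerate? A 25% spread with 53 per group gives a standard error of about 5 percentage points, so the true gap is four standard errors. Adding a plausible 15% measurement error raises the spread to about 29% and still leaves three and a half. Error would have to approach 45% to make detection a coin toss, which is unlikely with this probe and protocol.

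I also wonder about brachial pulse pressure, which exceeds carotid pulse pressure in young adults. That lowers both groups' calculated values. Stiffer arteries may amplify the pulse slightly less, narrowing the gap a little, but hardly erasing it.

I therefore expect survivors' measured distensibility to average about 20% below that of controls, with a 95% interval of roughly 11 points either side. Individuals will overlap considerably, but the group difference should be detected, with power of roughly 90% or better.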